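Forcing a process can leave you with less of what you were after. Turn up bacterial production of the fluorescent protein smURFP, and most of the molecules emerge lacking the pigment that makes them glow, probably because its supply is outpaced. Turn production down, and most are complete.

Or treat an antibody fragment vigorously with reducing agent to expose one site for joining to a lipid. You probably expose others as well, and get less of the singly linked product than milder treatment would give. In both cases, you discover the loss by trying something gentler.

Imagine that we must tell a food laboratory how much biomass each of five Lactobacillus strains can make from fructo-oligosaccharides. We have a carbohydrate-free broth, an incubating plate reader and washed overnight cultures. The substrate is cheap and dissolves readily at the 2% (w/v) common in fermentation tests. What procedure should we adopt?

Nothing here discourages excess, and excess is where a yield may start to slip. Substrate is our counterpart to induction or reduction, and cells are the finished product. We might undersell a good strain.

For lactobacilli that is just a possibility. But more oligosaccharide can produce less biomass: one bifidobacterial strain misses nearly half its best yield on 2% 2′-fucosyllactose, an effect still unexplained. So begin with a series reaching far below the convention, at 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2%. Keep broth strength and inoculum fixed, include sugar-free controls, and follow biological triplicates for three days. Send the laboratory each strain's highest confirmed OD and the concentration that produces it.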